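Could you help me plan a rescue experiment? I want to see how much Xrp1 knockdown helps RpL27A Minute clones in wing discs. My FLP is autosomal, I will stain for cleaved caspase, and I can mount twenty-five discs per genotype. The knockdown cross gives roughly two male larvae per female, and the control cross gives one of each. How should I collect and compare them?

People often worry about unequal doses of X-linked FLP, but yours is autosomal. I would look instead at the different populations that your crosses offer you. When the blend of subgroups shifts along with the factor under study, the blend's effect gets credited to that factor, and can even cancel it. A lung-function reference pooled across ancestries predicts unexpectedly large volumes in the very old, probably because its ancestry blend changes with age.

For you, genotype stands in for age and sex for ancestry. Minute cells cover substantially less of the pouch in males, so your male-heavy knockdown sample would understate any rescue and might hide it. The gap's cause is unknown. It is absent in neutral clones, but persists with autosomal FLP and with Xrp1 knockdown, so neither protects you.

Sex the larvae before dissection. Males are plentiful in both crosses, so use twenty-five per genotype, with control males in every heat-shock batch. Calculate loser area over pouch area. Then separately measure the fraction of caspase-positive losers within 8 µm of winners and in clone centres, imaging right down to the basal side. Border death shows no detectable sex difference, and can fall without coverage rising, so report both readouts.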